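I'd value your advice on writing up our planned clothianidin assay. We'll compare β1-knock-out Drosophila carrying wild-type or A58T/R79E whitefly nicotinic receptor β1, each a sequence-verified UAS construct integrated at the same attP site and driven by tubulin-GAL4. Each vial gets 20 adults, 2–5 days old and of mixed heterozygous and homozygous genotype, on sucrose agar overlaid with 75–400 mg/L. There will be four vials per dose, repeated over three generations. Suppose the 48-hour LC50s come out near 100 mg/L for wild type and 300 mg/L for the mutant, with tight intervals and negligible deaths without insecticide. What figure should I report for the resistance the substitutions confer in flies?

The ratio is 300/100, so I'm asking whether anything besides the substitutions could produce or distort it. Unequal expression could, since receptor abundance and subunit composition affect sensitivity. But the constructs share a landing site, driver and knock-out background, and differ at only two codons. I'd expect transcript differences of roughly tens of percent at most, a poor explanation for a threefold shift. Any effect of the substitutions on assembly or subunit compensation would still be resistance they confer.

Mixed zygosity needs a closer look. One versus two transgene copies could change expression roughly twofold, but equivalent crosses should give both lines similar mixtures, mainly flattening both curves. Tight intervals across three generations argue against erratic proportions. I'm taking all flies to be null for native β1, as described. If some retained a functional copy, its sensitive receptors could mask resistance, and I'd score those flies separately.

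Could the dose saturate? Clothianidin dissolves in water to roughly 300–340 mg/L, so the top dose could fall about 20% short without cosolvent. That might slightly inflate the mutant LC50, but cannot turn 100 into 300. Depletion is unlikely too: an overlay of roughly 100 µl supplies 7.5–40 µg, and twenty flies eat only tens of microlitres from the much larger agar volume.

I'd report about threefold clothianidin resistance relative to flies carrying wild-type whitefly β1, with the ratio's 95% confidence interval. I'd give both 48-hour LC50s as nominal overlay concentrations, along with the slopes and genotype composition.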